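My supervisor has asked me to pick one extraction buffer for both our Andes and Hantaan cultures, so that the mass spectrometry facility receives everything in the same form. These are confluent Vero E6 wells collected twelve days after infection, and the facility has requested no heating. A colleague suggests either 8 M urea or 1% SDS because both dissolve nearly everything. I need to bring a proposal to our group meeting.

Dissolving everything tells me little about infectivity, and neither would testing virus stocks. Both suggestions can leave hantavirus-infected cells infectious. I will propose 0.5% NP-40 for 30 minutes, the gentler but better prospect, although its track record is short. For each virus, I need replicate infected wells at our worst cell-to-buffer ratio, followed by detergent removal, at least 7–9 days on fresh cells and plaque immunostaining. Controls must show that virus survives processing and grows in cleaned lysate. One positive treated well rules the buffer out, and shipping awaits biosafety sign-off.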